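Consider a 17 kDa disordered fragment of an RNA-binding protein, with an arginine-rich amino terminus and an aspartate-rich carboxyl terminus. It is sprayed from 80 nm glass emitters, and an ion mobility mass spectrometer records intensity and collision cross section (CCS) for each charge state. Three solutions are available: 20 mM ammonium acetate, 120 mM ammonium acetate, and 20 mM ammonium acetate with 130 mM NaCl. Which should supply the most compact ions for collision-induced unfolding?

The answer follows from tracing an ion back to solution.

First, map the charges. Oppositely charged termini can attract and draw the chain together. Dissolved ions screen this attraction according to the ionic strength,

I = ½Σcᵢzᵢ²,

where cᵢ and zᵢ are each ion's concentration and charge. Ammonium and acetate count, because they are still present before spraying. The three solutions give 20, 120 and 150 mM.

Second, the attraction decays over the Debye length, about 0.304/√I nm in room-temperature water, with I in mol/L. This is roughly 2.1, 0.9 and 0.8 nm, respectively. As its reach shortens, the chain opens.

Third, expanded chains tend to acquire more charge during electrospray and remain kinetically trapped in extended forms. Sodium adducts barely alter CCS within a charge state, so screening prevails. Adding NaCl, which can make folded proteins appear smaller, may therefore remove most compact ions here. **Choose 20 mM ammonium acetate without NaCl.** Other buffers, such as Tris or phosphate, have effects of their own and cannot be ranked by I alone.

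Fourth, because population moves between charge states, the measurement must include them all. Keep emitter size and gentle source settings fixed, and calculate

P(CCS) = Σ w_q p_q(CCS),

where p_q is the unit-area distribution of charge state q and w_q is its share of spectral intensity. Compare the mean of P and its area below a fixed compact cutoff across replicates. Then select an intense, low-charge precursor with compact measured mobility.

Finally, test the argument, since its experimental support is one protein and includes no unfolding curves. CCS should change little with adduct count, a folded protein of similar mass should not expand, and NMR diffusion should slow with salt. Like-charge repulsion or specific metal binding could reverse the trend. Interpret P as relative populations rather than exact solution structures.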